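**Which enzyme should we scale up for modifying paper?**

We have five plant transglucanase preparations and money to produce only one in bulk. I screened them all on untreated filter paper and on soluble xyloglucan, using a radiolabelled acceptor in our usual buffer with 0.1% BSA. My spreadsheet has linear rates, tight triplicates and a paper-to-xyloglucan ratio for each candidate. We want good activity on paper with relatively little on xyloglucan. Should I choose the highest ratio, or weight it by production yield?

**Best answer**

Hold off on choosing, because those ratios may partly reflect how much each enzyme sticks to paper. With 0.1% BSA, a transglucanase can perform far below its capacity on cellulose, probably because adsorbed enzyme reaches few chains. Around 3% BSA can give a large boost there with little change on soluble donors. Your candidates may respond unequally, so their order could change. Tight triplicates would simply reproduce the bias.

1. **Titrate every candidate on both donors.** This matters most. Use 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, with a fixed loading of about 20 µl per 20 mg of paper. Improvement only on paper suggests a surface effect, whereas improvement on both suggests stabilisation. If enzyme is too scarce for a series, begin at 3%.

2. **Measure what the paper keeps.** For each BSA level, incubate enzyme on paper overnight, humid and without acceptor. Elute with buffer for roughly six hours and assay on xyloglucan. Recovery is eluted activity divided by the activity of a paper-free control processed identically. Better recovery at higher BSA supports adsorption.

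3. **Recalculate the ratios.** Use the lowest BSA level that brings paper activity close to its maximum, and record it. Do not rank on a ratio that is still changing.

4. **Check accessibility separately.** Repeat the titration on paper pretreated with 6 M NaOH and thoroughly washed, and report both forms. Untreated paper may be around tenfold less effective, and hemicellulose coatings can cut activity by half or more.

5. **Keep other conditions comparable.** Fix the temperature, since the optimum can differ between donors. Test any proposed activator on top of high BSA, because added protein may merely block adsorption.

Then weigh yield against performance on the paper and at the BSA level you can actually use. The evidence for this effect is limited and the mechanism is unproven, so let each enzyme's own curve set its dose. Even the revised ratios will describe assay performance and will not establish intrinsic specificity.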